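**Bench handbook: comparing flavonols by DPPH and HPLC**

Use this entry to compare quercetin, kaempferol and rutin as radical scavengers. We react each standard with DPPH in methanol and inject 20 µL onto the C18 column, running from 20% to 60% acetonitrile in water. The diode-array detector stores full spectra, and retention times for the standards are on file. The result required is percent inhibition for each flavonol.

1. **Do not borrow the plate recipe.** Our watery gradient reduces DPPH to DPPH-H in transit. Micromolar reagent may never reach the detector as radical, and even 1 mM is not safe.
2. **Prepare acid-free eluents.** Acetic acid adds peaks and impairs resolution of the two forms.
3. **Run methanolic DPPH by itself at 0.5, 1, 1.5, 2, 2.5 and 3 mM.** Use the assay's own gradient and volume, because the loss depends on conditions, especially water content.
4. **Integrate both forms.** Read the radical at 517 nm. Read the earlier DPPH-H peak at 330 nm, because it lacks the visible band at 517 nm.
5. **Chart the radical/DPPH-H area ratio against concentration, and work on its plateau.** This is the decisive step, since a rising ratio means that system losses still dominate. Rule out detector saturation, which can mimic a plateau. Our default of 2.5 mM is provisional, as thresholds are poorly established and losses vary.
6. **Combine 500 µL of 3 mM DPPH with 100 µL of 3 mM flavonol for 50 minutes.** This supplies 2.5 mM radical and 0.5 mM antioxidant, enough for a clear response. Give the control methanol instead. Dilute potent standards for dose–response work, as they will consume most of the radical.
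7. **Report 100 × (control area − sample area)/control area at 517 nm.** This wavelength excludes the reduced form.
8. **Include flavone.** It is inactive, so any change in its peak or the radical's on mixing signals a fault.
9. **Examine the calibration intercept, whatever the R².** A constant loss L from concentration C exaggerates inhibition by C/(C − L). When absolute values matter, use concentrations in place of areas and stay within the calibration.
10. **Cross-check with a 30% acetonitrile start when practical.** Less water means less loss, so close agreement supports the result.
11. **Return to step 3 after changing column, gradient or injection volume.** Each can move the plateau.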